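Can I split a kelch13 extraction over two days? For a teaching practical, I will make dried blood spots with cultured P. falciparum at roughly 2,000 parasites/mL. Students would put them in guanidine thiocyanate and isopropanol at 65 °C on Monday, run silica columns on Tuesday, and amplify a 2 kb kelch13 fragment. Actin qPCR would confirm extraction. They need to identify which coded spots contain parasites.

Stop the lysis at two hours and purify immediately, all on the same day. Use 3 M guanidine thiocyanate with 16.7% isopropanol at 65 °C. One hour suits 18S qPCR, but kelch13 benefits from the second. Heating such sparse spots overnight makes parasite DNA undetectable while boosting actin, so your students would confidently call positive spots negative. The reason remains unclear, but short lysis works. Give every batch a weak positive spot and a blank, and reject the negatives if that positive fails. If Monday is too short, leave the spots dry until Tuesday.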